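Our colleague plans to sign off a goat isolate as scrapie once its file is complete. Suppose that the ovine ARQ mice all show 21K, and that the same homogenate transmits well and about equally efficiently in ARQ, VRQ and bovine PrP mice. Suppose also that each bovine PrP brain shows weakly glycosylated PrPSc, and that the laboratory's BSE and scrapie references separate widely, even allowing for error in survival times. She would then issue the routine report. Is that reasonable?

Yes, her conclusion would be sound. A 21K band misleads when it is the only ground for dismissing BSE, since experimental goat BSE produces that band in some tgShpIX mice and in a substantial share of bank voles. Had she only the ARQ blots, the review would ask for more evidence.

Her file would already contain that evidence. Experimental goat BSE is much less efficient in VRQ mice than in both ARQ and bovine PrP mice, by roughly 0.5 or more when the fraction positive is multiplied by the survival score. Her isolate would show no such drop, and its good transmission would make the comparison meaningful. The weak glycosylation in individual bovine PrP brains would also favour scrapie, because BSE is mostly diglycosylated in that host. Even a 19K band there would fit, as scrapie commonly gives one. Finally, her references would show that the comparison works in her laboratory.

With the transmission profile and the blots in agreement, no further passage is needed. She should issue the scrapie report as planned.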